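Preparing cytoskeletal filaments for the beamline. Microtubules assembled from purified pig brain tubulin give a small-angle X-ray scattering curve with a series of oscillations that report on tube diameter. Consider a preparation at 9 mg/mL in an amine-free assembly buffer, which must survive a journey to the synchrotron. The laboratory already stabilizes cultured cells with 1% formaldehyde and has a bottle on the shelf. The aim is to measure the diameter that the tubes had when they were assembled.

Oscillations in a scattering curve survive only while the particles share a regular structure, so they reveal whether a stabilizing treatment has done harm. Outside the cell, 1% formaldehyde can disorder assemblies and aggregate their protein within 10 minutes. Its success in cells probably depends on crowding, which a purified preparation lacks.

Use the NHS ester BS³ instead. At 1-10 mM, it can be expected to leave the curve almost unaltered for as long as an hour. Dissolve it at the last moment in amine-free buffer near pH 7.4, begin with 1 mM for 30 minutes, and stop the reaction with 20-50 mM Tris, pH 8. To find the molar excess, multiply reagent concentration in mM by protein mass in kDa and divide by protein concentration in mg/mL. For a 100 kDa tubulin dimer, that is about elevenfold here. Reduce the dose for thinner preparations.

Where only formaldehyde will do, use 0.1% for 10-20 minutes, followed by 500 mM Tris, pH 8. Even this dose causes changes if left longer, and weak linkage is a reason to switch reagents before raising it.

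Sample several reaction times alongside untreated filaments, and find the gentlest that gives adequate linkage on a denaturing gel. Do not heat formaldehyde samples, since heat reverses their links.

Unassembled tubulin also scatters. Pellet an untreated aliquot, cross-link its supernatant identically, and subtract that signal at each matching time. Compare the result with freshly assembled, untreated filaments corrected with untreated supernatant. Discard conditions that blur the oscillations or lift the curve at scattering vectors below about 0.5 nm⁻¹.

Experience with filaments is narrow, which makes this comparison necessary for each new system. Do not assume that glutaraldehyde or methanol-free formaldehyde avoids the damage.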